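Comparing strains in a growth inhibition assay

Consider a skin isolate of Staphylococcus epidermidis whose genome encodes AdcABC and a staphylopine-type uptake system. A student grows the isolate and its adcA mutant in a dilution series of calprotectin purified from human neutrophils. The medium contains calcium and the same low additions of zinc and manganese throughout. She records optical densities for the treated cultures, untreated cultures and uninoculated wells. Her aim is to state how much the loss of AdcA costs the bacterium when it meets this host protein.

Normalize each strain to its own untreated culture, so that any general difference in growth is kept apart from sensitivity to the protein. With blanks subtracted, R = (optical density with calprotectin)/(optical density without). The cost of losing AdcA is 1 − R(mutant)/R(parent). Plot it at each concentration, from doses that leave the parent untouched to those that inhibit it strongly.

This calculation can overstate an importer's role against calprotectin when the protein has been engineered to bind only zinc. Manganese and ferrous iron then remain available, and the freed metals are thought to impede zinc capture by the metallophore, shifting the burden onto AdcA. Excess manganese in the medium could do the same.

The student's protein came from neutrophils and carries both native metal-binding sites, and her background metals are low and constant. She can therefore take the comparison at face value. A reproducible positive value measures AdcA's contribution in this medium, while a value near zero means that the isolate copes without AdcA at that dose.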